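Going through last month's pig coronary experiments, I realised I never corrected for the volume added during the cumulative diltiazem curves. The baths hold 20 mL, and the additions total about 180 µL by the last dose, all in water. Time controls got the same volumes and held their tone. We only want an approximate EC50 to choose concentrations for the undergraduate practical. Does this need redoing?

No, it doesn't need redoing. Adding 180 µL to 20 mL increases the volume by 0.9%, so your final concentration was less than 1% below nominal, and the earlier ones were closer still. That is at most about 0.004 log units, far smaller than the usual variation between rings. Your time controls also show that the added water did not affect tone.

Use the EC50 as it stands. For the practical, I would use half-log steps from about a hundredfold below it to thirty- or a hundredfold above, which gives eight or nine additions. Diltiazem relaxes coronary rings fairly slowly, so check the time to plateau on your traces, and use five whole-log steps if the full curve would overrun the session.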